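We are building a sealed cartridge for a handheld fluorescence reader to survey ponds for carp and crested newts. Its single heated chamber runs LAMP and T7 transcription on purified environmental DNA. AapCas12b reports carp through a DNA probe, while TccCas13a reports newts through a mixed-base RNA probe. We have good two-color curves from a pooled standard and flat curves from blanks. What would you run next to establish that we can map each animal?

Each color appears when its probe is cut, whichever enzyme does the cutting. Carp-activated AapCas12b can cleave mixed-base RNA, creating false newt records in a shared chamber. Experience varies between assays, so load a cartridge with abundant carp target only and compare its newt channel with a blank. Pooled standards and blanks alone miss this. If that channel climbs, limit TccCas13a to an internal control and assign newts to HheCas13a with poly(U), which AapCas12b spares. Before adopting HheCas13a, screen primers and guides and verify usable signal inside the complete cartridge.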